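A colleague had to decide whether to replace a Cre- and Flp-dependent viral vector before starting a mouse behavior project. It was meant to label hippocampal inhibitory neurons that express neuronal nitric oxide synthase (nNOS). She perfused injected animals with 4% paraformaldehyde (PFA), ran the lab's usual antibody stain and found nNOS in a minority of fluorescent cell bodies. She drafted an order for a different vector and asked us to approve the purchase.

Counts like these arise from two events: the vector labels a cell, and the antibody detects whatever nNOS remains accessible after fixation. Because 4% PFA can conceal nNOS in something like half the cells that would otherwise stain, an accurate vector can appear leaky. A replacement could look just as bad.

We should hold the order until she has compared her preparation with tissue fixed briefly in 1% PFA (0.1 M phosphate buffer, pH 7.4) and never exposed to 4%. Both concentration and time should fall. The best duration is unsettled, so she could immerse fresh blocks for one, two or four hours at 4°C and take the earliest that retains morphology and reporter.

After staining both preparations together, she should compute 100 × double-positive somata / reporter-positive somata per mouse. Thin optical sections matter because pyramidal cells will now stain, and cells positive only in their processes will still go uncounted. Replacement becomes reasonable if injected mice lacking either recombinase show appreciable reporter expression.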